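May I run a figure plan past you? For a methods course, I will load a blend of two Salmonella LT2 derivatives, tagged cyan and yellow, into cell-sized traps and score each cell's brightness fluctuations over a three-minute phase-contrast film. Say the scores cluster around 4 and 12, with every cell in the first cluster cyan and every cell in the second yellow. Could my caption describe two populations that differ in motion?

Yes, it could. The time to be wary is when the histogram is your only evidence, since one swimmer can pass through lively and quiet spells in a trap and land in either cluster. Your tags supply separate evidence: with only cyan in one cluster and only yellow in the other, you know that these are different strains. You need no window-by-window analysis to show it. Keep one score per cell, colour the histogram by tag, and caption it as two strains that differ in confined motion over three minutes.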